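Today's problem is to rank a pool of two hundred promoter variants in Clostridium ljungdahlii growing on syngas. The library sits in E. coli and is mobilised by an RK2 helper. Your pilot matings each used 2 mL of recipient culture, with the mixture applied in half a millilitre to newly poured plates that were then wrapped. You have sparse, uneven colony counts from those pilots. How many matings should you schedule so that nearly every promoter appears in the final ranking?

Coverage depends on independent transconjugants, and scaling from these pilots would commit you to repeating an inefficient mating. Wet surfaces suppress transfer, probably because dry agar is what draws the partners into contact. And with only about two recipients in a million acquiring the plasmid, you need far more cells. Fix both before doing the arithmetic.

First, pour rich 1.5% agar without antibiotics. Give it two weeks of ageing, or one to two days upside down and unsealed at 37 °C, and then let it become anaerobic. Merely drying the surface probably won't suffice.

Second, for each mating, collect about 40 mL of recipient at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper at 0.2–0.5.

Third, give the E. coli a last wash in anaerobic medium and take them up in about 100 µL. Loosen the recipient pellet in its leftover liquid and combine, staying as close to 100 µL as you can.

Fourth, spread the cells and incubate them anaerobically, unwrapped, for 12–20 hours at 37 °C. The mixture must dry completely.

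Fifth, scrape them into 2–3 mL of medium and embed them in selective medium with 1.5% low-melting agarose at about 37 °C, since new transconjugants can struggle on surfaces. Count after three to seven days. Check several clones by recovering their plasmids into E. coli and digesting them.

Now calculate. With equal representation, expected coverage from N transconjugants is about 1 − exp(−N/200), so 95% requires roughly 600. Divide that by your new yield per mating, and allow extra for uneven representation.

Support for drying comes from one strain in one laboratory. To measure it yourself, split one mixture across fresh and dried plates at two volumes, with equal cell numbers, in triplicate, and compare transconjugants per recipient. If yields remain poor, examine the replicon, since pCB102 can outperform pIM13 roughly a hundredfold. Donor Dam and Dcm methylation matters little in this species.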